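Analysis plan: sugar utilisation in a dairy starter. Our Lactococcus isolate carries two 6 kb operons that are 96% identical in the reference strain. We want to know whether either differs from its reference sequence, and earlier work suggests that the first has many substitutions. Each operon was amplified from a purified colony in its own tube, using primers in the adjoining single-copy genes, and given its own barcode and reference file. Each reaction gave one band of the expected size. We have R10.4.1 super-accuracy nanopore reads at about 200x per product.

The usual approach is to map reads, call variants and accept a well-covered sequence without calls as unchanged. Its flaw appears when long, variant-dense copies compete for the same reads. Reads from one can land on the other and dilute real alleles until the caller misses them, with no change in depth.

Here, each barcode holds one operon, selected by its unique neighbours and aligned to its own reference. The other copy can neither contribute reads nor attract them. We will therefore use the standard amplicon workflow, with no additional caller or assembly.

1. We will demultiplex the reads, remove adapters and barcodes, and retain reads close to the expected product length.
2. We will align each barcode to its reference with minimap2 and trim the primer regions, because those bases reflect the oligonucleotides and say nothing about the isolate.
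3. We will tabulate depth at every position. Any stretch below our chosen minimum of 30x will be reported as insufficiently covered and sequenced again.
4. We will run Clair3 in haploid mode with the model matching the basecaller, applying the same quality filters to both products.
5. We will annotate the passing variants by gene and predicted protein change. Indels in long homopolymers will receive the usual visual review, since both PCR and nanopore sequencing can make errors there.
6. We will generate a consensus for each operon and report it with its variant table and coverage summary.

An operon with adequate coverage throughout and no variants will be reported as identical to the reference between the primers. Numerous substitutions in the first operon will not weaken that conclusion for the second, because their reads never enter the same pileup.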